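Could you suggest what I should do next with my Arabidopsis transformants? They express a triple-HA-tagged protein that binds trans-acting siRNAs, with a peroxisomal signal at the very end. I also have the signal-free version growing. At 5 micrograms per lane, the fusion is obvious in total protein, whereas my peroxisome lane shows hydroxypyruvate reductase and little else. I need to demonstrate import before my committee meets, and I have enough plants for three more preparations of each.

People normally look for the fusion to enrich alongside the marker, but that test can fail a tagged carrier that delivers its RNA perfectly well. Switching to an antibody against the protein may leave the lane just as pale. Spend your three paired preparations on measuring a known siRNA partner. Its consistent arrival with the signal, and absence without it, demonstrates import, assuming both totals contain it and marker yields agree. Keep 5 micrograms for the marker, try increasing loads for the fusion, and state what you used. There is little precedent to tell you how much you will need.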